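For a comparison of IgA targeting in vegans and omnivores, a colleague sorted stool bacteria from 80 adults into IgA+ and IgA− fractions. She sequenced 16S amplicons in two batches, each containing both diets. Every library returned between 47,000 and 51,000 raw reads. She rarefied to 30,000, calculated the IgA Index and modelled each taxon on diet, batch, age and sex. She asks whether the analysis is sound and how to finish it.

The IgA Index can carry an effect of unequal raw depth between a sample's two fractions, even when both have been rarefied alike. Where pairs are uneven, one records log2(IgA+ reads / IgA− reads), tests it and includes it as a covariate. Here, however, all libraries lie between 47,000 and 51,000 reads, so no fraction exceeds its partner by more than about 9%. There is practically no imbalance to adjust for, and her model is appropriate as it stands.

She can complete the work in the ordinary way.

1. She should keep the rarefied table and the scores, calculated as −(log pos − log neg) / (log pos + log neg). Here pos and neg are a taxon's shares of the two fractions, each with a pseudocount added.

2. She should remove sparse taxa, for instance those absent from three quarters or more of the participants in either batch.

3. For the overall question, she should run PERMANOVA on Euclidean distances between participants' score profiles, assessing diet after batch and permuting within each batch.

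4. For individual taxa, she should retain index ~ diet + batch + age + sex and apply a false discovery rate correction.

5. She should obtain bootstrap intervals for the significant taxa, as these scores depart strongly from normality, and verify that both batches give the same direction.

6. She should see whether those findings persist when zeros are left out, since a tiny pseudocount can give a lone read a large score. Repeating them with log2(pos/neg) and a half-read pseudocount will help show whether they merely reflect abundance. Any environmental taxon that appears IgA-negative and differs by batch deserves a look as a possible contaminant.

Her methods section should give the range of raw read counts. She can then report the diet comparison as planned, with no extra covariate or further sequencing.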